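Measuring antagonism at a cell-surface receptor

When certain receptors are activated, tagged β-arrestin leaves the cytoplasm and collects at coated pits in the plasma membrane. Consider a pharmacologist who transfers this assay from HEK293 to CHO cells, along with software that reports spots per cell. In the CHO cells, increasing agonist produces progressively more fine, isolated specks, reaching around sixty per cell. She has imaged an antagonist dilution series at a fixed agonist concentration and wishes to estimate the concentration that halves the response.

A hasty verdict that the counts are invalid because the cell line has changed would throw away a sound measurement. The danger in transferring a score depends on how the new cells arrange the protein. Where they pack it into one or two large masses, partial inhibition makes the masses smaller and paler while their number holds. One must then measure their total area and their brightness relative to the surrounding cytoplasm.

The CHO cells, however, produce many isolated specks, and the agonist series shows that intermediate responses give intermediate numbers. Counting is therefore appropriate.

The pharmacologist should calculate mean spots per cell for each well and express it as 100 × (test − basal)/(agonist alone − basal), using controls from the same plate. She then fits a sigmoidal curve against the logarithm of antagonist concentration and reads off the concentration giving a 50% response. Antagonist-only wells and cell numbers provide the customary checks for artifacts and toxicity. After repeating on independent plates, she reports the estimate with its agonist concentration and incubation time.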